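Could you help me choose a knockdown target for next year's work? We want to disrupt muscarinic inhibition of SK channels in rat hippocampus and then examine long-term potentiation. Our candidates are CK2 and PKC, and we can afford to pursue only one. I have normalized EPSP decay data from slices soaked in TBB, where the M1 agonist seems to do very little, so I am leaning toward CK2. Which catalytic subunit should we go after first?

Hold the order, because those recordings cannot yet identify the kinase. TBB can stretch EPSPs through an action independent of SK channels. The agonist may then add little slowing while suppressing SK current as strongly as ever, and normalization erases the warning sign.

1. Reopen your files and compare baseline decay in milliseconds between TBB and vehicle. Findings vary across labs, so also wash TBB onto apamin-treated cells for 20–30 minutes. Further slowing makes your apparent block inconclusive.
2. Base the decision on SK current. Incubate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB (a second CK2 inhibitor) or 200 nM Go6976 (a PKC inhibitor).
3. Using perforated patch in 1 μM TTX and 10 μM XE-991, step from −50 to +10 mV for 100 ms. Measure the tail on return at baseline, in agonist and in 100 nM apamin.
4. Compute the surviving fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

Pursue the kinase whose inhibition moves F toward 1 relative to vehicle. Wide confidence intervals would leave a partial CK2 role open, and somatic currents may miss regulation in spines.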